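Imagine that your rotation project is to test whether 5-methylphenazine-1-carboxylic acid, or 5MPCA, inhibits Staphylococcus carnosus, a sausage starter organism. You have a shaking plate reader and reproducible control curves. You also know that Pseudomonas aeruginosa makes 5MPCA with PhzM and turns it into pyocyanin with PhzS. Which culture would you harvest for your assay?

Most of you chose a phzS mutant. For unsettled reasons, its overnight broth can contain next to no 5MPCA, so you would be testing other secretions. Instead, give E. coli a plasmid expressing phzA-G, phzM and phzS frameshifted near its end, at nucleotide 998. Grow it at 30 °C, selecting with an antibiotic your target tolerates. Filter, then increase activity with 5 mM dithiothreitol just before use, treating controls equally. Not every laboratory sees the same pattern, so confirm your compound by mass spectrometry.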